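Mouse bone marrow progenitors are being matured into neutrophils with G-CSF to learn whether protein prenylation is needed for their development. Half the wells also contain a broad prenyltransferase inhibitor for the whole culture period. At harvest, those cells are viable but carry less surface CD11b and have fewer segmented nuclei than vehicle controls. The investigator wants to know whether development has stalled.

Start with a rough model of staining:

Surface signal ∝ mRNA × protein made per mRNA × fraction delivered.

Differentiation raises the first factor, while delivery requires prenylated proteins. A weak signal therefore cannot distinguish failed induction from failed transport. Nuclear shape cannot break the tie, because an inhibitor may suppress segmentation separately, as L-778,123 does in differentiating HL60 cells.

It follows that the first factor must be measured directly. Assay granulocytic transcripts such as Itgam and Itgb2, confirming that they rise in the G-CSF control. With a verified stable reference, ΔCt = Ct(target) − Ct(reference). Subtracting the uninduced ΔCt gives ΔΔCt, and since product doubles each cycle, fold change is 2^(−ΔΔCt). Control-like induction, well above uninduced and inhibitor-only cells, indicates an active program. A block requires failed induction in viable cells.

The model also predicts that restoring delivery restores staining. Remove inhibitor or vehicle from parallel wells after 24 hours, maintain G-CSF, and test surface markers and respiratory burst at harvest, without requiring segmentation.

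The transport mechanism is inferred from one drug in HL60, so these controls must establish whether the reasoning holds in marrow.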